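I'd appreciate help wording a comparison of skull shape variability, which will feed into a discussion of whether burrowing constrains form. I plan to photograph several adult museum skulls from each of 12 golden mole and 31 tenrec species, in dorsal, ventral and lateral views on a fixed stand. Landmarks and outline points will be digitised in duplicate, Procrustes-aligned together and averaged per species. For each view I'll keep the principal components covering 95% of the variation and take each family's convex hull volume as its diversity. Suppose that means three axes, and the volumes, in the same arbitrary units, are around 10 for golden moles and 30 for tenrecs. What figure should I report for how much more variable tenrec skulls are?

The handling steps deserve a brief check. Photography flattens the skull, and different skull shapes rest at different tilts, but consistent positioning should keep this error far below a threefold effect. Duplicate digitising and species averaging reduce noise, while joint alignment and shared principal components put both families on one scale.

Drawing the hull is less neutral, because it responds to species number as well as spread. Added points can enlarge a hull but never shrink it, and 12 points enclose little of a three-dimensional distribution. As a rough estimate, 31 points from a normal cloud enclose about three times the volume of 12 points from that same cloud. Unequal numbers could therefore explain the entire difference.

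Volume also compounds spread across axes. Even with equal numbers, a threefold volume would mean only about 1.44 times the spread per axis.

No figure for greater tenrec variability is justified by these volumes, which are about what equally variable families would give. Tenrecs should be repeatedly subsampled to 12 species and the resulting volumes compared with the golden mole value of 10. The figure to report is that rarefied ratio or, preferably, the ratio of summed variances, and either may be near one. Suitable interim wording is: "Tenrecs occupied a larger hull (30 versus 10), but a difference of about this size is expected from the numbers of species sampled (31 versus 12), so it does not itself indicate constraint by burrowing."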